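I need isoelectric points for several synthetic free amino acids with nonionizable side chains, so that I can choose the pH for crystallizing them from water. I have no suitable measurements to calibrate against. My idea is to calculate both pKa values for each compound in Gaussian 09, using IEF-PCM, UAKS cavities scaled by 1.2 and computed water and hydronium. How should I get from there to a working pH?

Your isoelectric point is the mean of the carboxyl and ammonium pKa values, so any bias they share survives the averaging. The calculation you describe puts amino acid pKa values roughly two units too high on average, which would steer you toward overly alkaline conditions. Most of that displacement disappears with D-PCM, as long as you compensate explicitly for charge outside the cavity.

Optimize the lowest cation, zwitterion and anion conformers at IEF-PCM/`6-31+G*`. Follow with M06-2X/`6-31++G**` single points under `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. The essential line in the extra PCM input is `ICOMP=4`, accompanied by `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Keep the basis moderate and do not substitute ωB97X-D. Handle water and hydronium the same way.

For each successive proton transfer to water, take pKa = ΔG/(2.303RT) − 1.74. Then pI = (pKa1 + pKa2)/2.

Each constant can still be off by about two units, so centre a small crystallization screen on the compensated D-PCM estimate and extend it at least two pH units each way.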